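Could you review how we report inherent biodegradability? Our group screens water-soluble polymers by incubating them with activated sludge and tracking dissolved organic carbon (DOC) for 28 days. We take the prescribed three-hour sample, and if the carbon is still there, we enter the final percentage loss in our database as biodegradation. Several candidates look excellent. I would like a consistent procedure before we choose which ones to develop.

Start by relabelling that column "DOC removal", with a note that biodegradation was not distinguished from sorption and may be substantially lower. A polymer can stay dissolved on the first day and later shed fragments that attach to solids or vessel walls. Your procedure would score those fragments as degraded.

Then require oxygen data for every shortlisted candidate.

1. Set up replicate pressure-sensing bottles with CO₂ absorbers, including blanks, reference controls and toxicity controls.
2. Keep inherent-test loading, meaning 100–500 mg/L washed solids and 2.5–4 mg solids per mg test carbon. Leave headspace oxygen for the full dose plus sludge respiration.
3. Incubate for 28 days in the dark at a steady 22–25 °C, measuring DOC at both ends in the same bottles.
4. Record biodegradation as 100 × (test uptake − blank uptake)/theoretical oxygen demand of the dose.

Select on the oxygen result. Where it falls under 60% and well short of DOC removal, examine residues and test suspect monomers separately. The procedure has not been ring-tested, and even a pass cannot prove that every constituent degrades.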